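An inhibitor of hormone uptake can raise the very transcripts you expect it to lower. In human stem cell-derived brain organoids, two to three weeks of the thyroid hormone T3 plus silychristin, an inhibitor of the transporter MCT8, raises T3-responsive transcripts above T3 alone. Iopanoic acid, which inhibits T3 breakdown by deiodinases, does the same. Over 48–72 hours, neither inhibitor consistently changes these transcripts relative to T3 alone. An assay that requires lower expression therefore misses silychristin or mistakes it for a breakdown inhibitor. Be alert whenever target genes are your only evidence that uptake is blocked.

Why silychristin raises expression is unknown. Entry through other transporters could sustain the response, but does not by itself explain a larger one. Another possibility is that control cultures run low on T3 between feeds while treated cultures retain more.

Detect inhibitor activity by measuring T3 loss from the medium, which reveals both compounds after either short or long exposure. Pretreat for 24 hours with 100 µM silychristin or 30 µM iopanoic acid, then add 20 nM T3 with the inhibitor. Include T3-only and organoid-free wells, and check viability, since dying tissue also consumes less. Measure T3 by ELISA or LC-MS/MS 48–72 hours after the last full medium change. With long exposure, expect about 80% of the T3 to disappear without inhibitor and less with either compound. The amounts vary, so compare within each cell line.

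To tell the two compounds apart, measure the breakdown products 3,3′-T2 and 3′-T1 in the medium by LC-MS/MS, using six to ten organoids in 4 mL. After long exposure, T2 makes up about 40% of their sum with T3 alone or with silychristin, but over 90% with iopanoic acid. For an unknown compound, run both references alongside it. The first reading to try, though not a validated rule, is that reduced T3 loss with an unchanged T2 share means transport inhibition, while a high share means deiodinase inhibition.

The direction of these effects holds across two organoid types, several cell lines and early and late stages, with T3 above physiological levels in periodically replaced medium. With other inhibitors, genetic MCT8 loss, other tissues or physiological hormone supply, check before assuming that transcripts will either fall or rise. Run hormone with and without the block at your own doses and feeding schedule, plus cell-free wells, and measure hormone loss, viability and target transcripts such as HR and KLF9 in the same cultures. If hormone loss falls in healthy cultures while transcripts stay flat or rise, stop requiring lower expression and score inhibition by hormone loss.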